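A quick look at an activity gel can make a feeble variant of the enzyme SOD1 seem healthy. When tagged with EGFP, it migrates almost alongside the SOD1 of its mouse host cells, whose activity is added to its own. Switching the tag to tdTomato pulls them apart.

The protein LC3B presents a similar difficulty. Its lipid-linked form and a soluble reaction intermediate can occupy one gel band, inflating the apparent yield until the membranes are spun down. Both measurements merge different molecules, and both are repaired by making a difference between them count.

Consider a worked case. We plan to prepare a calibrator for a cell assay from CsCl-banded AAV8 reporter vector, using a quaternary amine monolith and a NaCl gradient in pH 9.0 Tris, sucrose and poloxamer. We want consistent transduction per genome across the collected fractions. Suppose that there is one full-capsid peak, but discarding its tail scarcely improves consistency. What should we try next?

Trimming assumes that unwanted material lies at the edge of a peak. When two species overlap broadly, every cut retains both. The counterpart of the host enzyme or soluble intermediate is here a full capsid with its VP1 N-terminus exposed and only slightly increased deamidation. It appears to transduce less well, although the evidence is weak. A tighter cut would sacrifice good vector, and might persuade us that nothing separable remains.

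Centrifugation rescues the LC3B assay but would fail here, because both capsids band together in CsCl. The useful variable, known from experiment, is magnesium. Without it the AAV8 forms largely coelute, while 10 mM MgCl₂ resolves a late peak; 2 mM is unverified. Add 10 mM to both buffers, dilute the feed without magnesium, and run to about 250 mM NaCl. Exclude the late peak by position and neutralize promptly. Then retest at matched genome doses, expecting only a modest rise in potency if the late peak holds a small share of the genomes.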